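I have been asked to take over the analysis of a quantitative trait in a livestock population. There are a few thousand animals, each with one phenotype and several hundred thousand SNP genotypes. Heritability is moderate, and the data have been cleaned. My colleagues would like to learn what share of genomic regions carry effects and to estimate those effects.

What worries me is the imbalance between markers and records. If I let a window mixture learn the share, P, at this density, a shared effect variance may switch on almost everything, likely because spare SNPs soak up residuals. Matching chains wouldn't reassure me. If each window has its own variance, it can go quiet without being excluded, and I'll mostly get my starting guess back.

So the job needs two runs. P describes where causal loci sit, which lets me estimate it from about 50,000 evenly spaced SNPs in 1 Mb windows. That pilot must use a shared variance. I'll give P a uniform prior and launch chains from 0.04 and 0.4. Then I'll lock P at the posterior mean for the run with every marker, repeating at both credible limits.

The approach has only a little simulation behind it, and too few records can spoil the pilot too. I'll first see whether it recovers a known P from traits simulated on these animals. Failing that, I'll use fewer markers or show results across assumed values. Predictions would tolerate some error in P, but our biological conclusion would not.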